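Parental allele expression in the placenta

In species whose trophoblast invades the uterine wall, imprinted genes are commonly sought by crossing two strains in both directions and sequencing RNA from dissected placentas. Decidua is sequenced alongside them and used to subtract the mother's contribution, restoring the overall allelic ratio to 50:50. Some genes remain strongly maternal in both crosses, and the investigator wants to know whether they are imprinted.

The maternal cells carried into these samples come from a thin band touching invasive trophoblast. Bulk decidua dilutes their specialized transcripts, so the subtraction can succeed genome-wide while missing those genes. Strong reciprocal maternal bias therefore does not establish imprinting, even without enrichment in decidua or blood. Locate each candidate's RNA by in situ hybridization. If bordering maternal cells express it, the bulk ratio is uninterpretable, whether or not trophoblast expresses it too. Report allelic usage as unresolved until it has been measured in cultured trophoblast or cells of verified fetal genotype.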